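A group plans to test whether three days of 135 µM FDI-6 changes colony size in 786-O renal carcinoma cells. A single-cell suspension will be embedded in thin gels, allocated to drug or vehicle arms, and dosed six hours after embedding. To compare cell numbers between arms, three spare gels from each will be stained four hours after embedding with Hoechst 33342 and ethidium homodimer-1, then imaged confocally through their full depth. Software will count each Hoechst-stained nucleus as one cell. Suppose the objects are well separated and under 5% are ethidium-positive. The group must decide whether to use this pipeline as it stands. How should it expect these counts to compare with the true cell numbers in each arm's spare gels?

The spare gels are stained four hours after embedding, and dosing begins at six hours. I might otherwise wonder whether 135 µM FDI-6 could interfere optically with Hoechst, alter dye uptake or fragment nuclei. But these gels will not have met the drug or the vehicle when they are stained. At that point the arms are the same cell suspension under different labels, so treatment cannot bias either count.

Counting nuclei as cells requires one nucleus per cell and objects the software can separate. That could fail in compact colonies after three days, but here the cells were seeded singly, have had little time to divide, and are well separated. A carcinoma line like 786-O may include some binucleate cells, giving a slight overcount, while extra chromosomes alone just make a nucleus brighter. I expect any such error to be small and shared by both arms.

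Could cells be missed inside the gel? Hoechst is small and enters living cells, the gels are thin, and the stacks cover their full depth, so I see little reason to expect a hidden population. Ordinary three-dimensional segmentation should also recognize an isolated nucleus spanning several slices as one object.

Dead cells generally take up Hoechst too, so the result represents total cells. Ethidium could dim their Hoechst signal, but fewer than 5% are positive. Whether those are counted or missed, the effect is only a few percent, with no reason to favour one arm. Pipetting differences among three gels could produce unequal means, but those would be real differences in cell number that the pipeline ought to report.

I expect the counts to match the true cell numbers closely in both arms' spare gels, probably within several percent, with no systematic difference in accuracy between them. The group should use the pipeline as it stands for this baseline comparison. My only check would be to look over the software's outlines on one stack for split or missed nuclei. I am confident in this forecast, chiefly because the cells are still separate and untreated when stained.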